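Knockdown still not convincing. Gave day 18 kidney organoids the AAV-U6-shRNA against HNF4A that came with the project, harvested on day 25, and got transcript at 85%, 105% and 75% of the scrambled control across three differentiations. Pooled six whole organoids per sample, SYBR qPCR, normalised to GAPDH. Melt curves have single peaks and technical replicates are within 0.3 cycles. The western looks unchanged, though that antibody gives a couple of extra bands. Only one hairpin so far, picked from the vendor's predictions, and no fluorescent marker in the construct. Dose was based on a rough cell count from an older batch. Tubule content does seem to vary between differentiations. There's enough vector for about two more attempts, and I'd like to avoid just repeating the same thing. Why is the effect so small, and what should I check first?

My best bet is that the AAV reaches too few of the cells expressing HNF4A. It is mainly in proximal tubule, and even 80% knockdown in a fifth of those cells would leave 84% of the transcript overall. Look up your capsid and check delivery before spending either remaining attempt. AAV6 can label much of a kidney organoid from the medium, whereas AAV2, 8 and 9 tend to do poorly. As they stand, 85%, 105% and 75% are also compatible with no effect.

The next suspect is the hairpin, since a single predicted sequence often fails. Third is variable tubule content, which GAPDH cannot correct and which could hide or mimic a modest knockdown. Your melt curves and replicates give no reason to blame the qPCR technique.

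Start with the cDNA you already have. Measure proximal markers such as LRP2 and CUBN, plus EPCAM or PAX8 and a second housekeeping gene. If HNF4A tracks tubule content, composition is contributing, but don't simply normalise to the proximal markers, because many depend on HNF4A.

To test delivery, get a GFP reporter in the same capsid, and in AAV6 if yours is different. Apply at day 18, at 10,000 and 100,000 genomes per cell, using a fresh count from a dissociated sibling organoid. Incubate overnight in a small volume of heparin-free medium. Section at day 25 and score the fraction of HNF4A-positive cells that are green, since a bright organoid doesn't guarantee proximal tubule coverage. If it's low even with AAV6, try DJ or AAV2.

Meanwhile, test your hairpin plasmid and three new ones in HepG2 or Caco-2 cells, which express HNF4A. Select or sort the transfected cells and look for at least 70% knockdown. A working hairpin or siRNA will also identify the right western band.

If delivery and hairpin both pass, use your remaining vector at the best dose and measure HNF4A in sorted LTL-positive cells, or by nuclear staining. If either fails, rebuild with two validated hairpins and a fluorescent marker, in AAV6 unless another capsid did better. Should no capsid reach enough tubule, inducible CRISPRi in the iPSCs avoids the delivery problem.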